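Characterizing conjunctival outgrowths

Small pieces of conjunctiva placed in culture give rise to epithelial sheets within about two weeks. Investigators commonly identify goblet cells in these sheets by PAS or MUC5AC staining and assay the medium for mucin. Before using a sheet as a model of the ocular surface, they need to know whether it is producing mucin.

Production must be followed over time, because staining and release can outlast detectable MUC5AC mRNA and nearly all full-size protein. Previously stored material may account for this.

Reserve uncultured epithelium from each donor, then sample outgrowths at one and two weeks. Measure transcript by RT-qPCR, MUC5AC of roughly 500 kDa and above by immunoblot, and stored and secreted mucin by lectin assay, normalized to cell protein with matched collection periods. A productive culture sustains all four, while the uncultured sample reveals any early loss. A stained culture lacking transcript fails.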